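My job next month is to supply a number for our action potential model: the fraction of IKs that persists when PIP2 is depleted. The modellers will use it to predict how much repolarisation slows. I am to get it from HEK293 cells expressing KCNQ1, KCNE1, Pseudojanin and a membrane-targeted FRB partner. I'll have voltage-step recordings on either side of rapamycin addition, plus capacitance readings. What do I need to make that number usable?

The model will treat my denominator as normal IKs, so that is what I have to get right. My instinct is to divide current after rapamycin by current before it. But in HEK293 cells, Pseudojanin and its anchor take away almost all of this current with no drug present. I could end up describing a remnant and handing it over as the behaviour of the whole conductance. Not every lab gets the same result, so I need to find out what our cells do.

I'll set up three sets of channel-expressing cells: active enzyme with anchor, dead enzyme with anchor, and neither. Active and dead must get the same DNA dose and the same time to express.

I'll choose cells by fluorescence. I must resist dropping a good recording because the trace is nearly flat, as those may be the very cells that were hit hardest.

Two minutes after break-in, with no rapamycin, I'll measure end-of-pulse and tail currents and divide by capacitance. Then I'll compare all three sets. Mean active density over mean dead density tells me how much current is still there at the outset.

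Could a Tubby image save me the trouble? No. The imaging evidence is limited, but the reporter stays on the membrane with constructs that suppress the current.

If I have too little to record, I can try less DNA or shorter expression, or think about a voltage-sensitive phosphatase. None of these is known to solve it, so I'd redo the baseline comparison afterwards. I should also tell the modellers that this suppression hasn't been established in cardiomyocytes.

If active and dead start level, I'll add rapamycin and supply the after/before ratio, assessed against time-matched dead controls. If active starts lower, I'll supply the baseline loss and the response of the surviving current separately, and I won't let that ratio enter the model as a fraction of total IKs.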